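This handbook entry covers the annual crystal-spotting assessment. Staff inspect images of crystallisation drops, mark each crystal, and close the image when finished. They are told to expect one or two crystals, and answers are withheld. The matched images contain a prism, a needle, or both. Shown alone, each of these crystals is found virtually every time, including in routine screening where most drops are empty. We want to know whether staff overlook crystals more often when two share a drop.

1. Check the room for improvement on lone crystals. Without feedback, promising a target can prolong search until the first find, raising the baseline and exaggerating the second-target deficit. These crystals are already found almost perfectly without a promise, so the baseline has no room to rise.

2. Run the assessment with its existing instructions, since rewording should make little difference.

3. Score each person as P(prism found alone) × P(needle found alone) − P(both found), which gives the shortfall from independent detection.

4. File the wording and all three rates, so readers can confirm that the baseline stayed near perfect.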